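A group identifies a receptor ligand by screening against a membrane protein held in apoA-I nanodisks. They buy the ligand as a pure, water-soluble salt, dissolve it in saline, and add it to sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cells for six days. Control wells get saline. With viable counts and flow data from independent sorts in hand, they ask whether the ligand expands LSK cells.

Empty nanodisks can boost total and LSK counts in culture without detectably stabilizing β-catenin, although evidence is limited.

**When does that distort a result?** It matters when cargo on disks is compared only with buffer over days. HDL's suppression of progenitors in vivo doesn't exclude it.

**Does it apply here?** No. Disks were used only for screening and never reached the cells, so saline is the correct control.

**What should the group calculate?** They should multiply viable counts by the LSK fraction of viable cells, then report ligand-to-saline ratios for both counts, paired by sort.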